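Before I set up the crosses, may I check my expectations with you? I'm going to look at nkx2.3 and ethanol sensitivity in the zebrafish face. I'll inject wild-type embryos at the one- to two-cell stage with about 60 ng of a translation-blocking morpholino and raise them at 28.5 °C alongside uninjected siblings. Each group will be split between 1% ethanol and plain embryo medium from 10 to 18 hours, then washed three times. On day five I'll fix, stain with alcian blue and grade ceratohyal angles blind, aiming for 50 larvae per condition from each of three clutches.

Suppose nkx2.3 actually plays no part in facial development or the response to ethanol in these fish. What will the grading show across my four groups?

The dose is what stops me. Morpholinos are usually injected at roughly 1–10 ng, and at 60 ng I'd expect off-target toxicity, including p53-dependent cell death, oedema and delay. Cranial neural crest is vulnerable to that, so small heads and abnormal ceratohyal angles can appear whatever the target gene does.

Now, 1% ethanol for those eight hours should do fairly little to wild-type faces, but it stresses the same cells, and already damaged embryos may tolerate it less well. Your uninjected siblings share neither the injection nor the toxicity, and blind grading of three clutches would just measure the artefact reliably. I'd titrate down, add a dose-matched control morpholino and an mRNA rescue, and preferably test a mutant.

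As planned, then, expect normal faces in untreated uninjected larvae, normal or mildly altered faces with ethanol alone, probably abnormal angles with morpholino alone, and the worst grades with both. That last group could well look like a gene–ethanol interaction even though nkx2.3 plays no part.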